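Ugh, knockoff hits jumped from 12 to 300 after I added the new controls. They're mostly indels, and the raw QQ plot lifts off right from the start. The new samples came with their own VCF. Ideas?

My bet is a batch effect from separate variant calling. Indels are especially sensitive to pipeline differences, and because the new samples are all controls, those differences look like associations. Knockoffs won't protect against that.

To confirm, test old controls against new controls and see whether the same hits appear.

Check the merge first. Split multiallelics and left-align both VCFs against the same reference with bcftools norm, and make sure absent sites weren't filled in as homozygous reference.

The best fix is joint calling from consistently processed reads. Failing that, keep sites well covered in both batches, drop those with differential missingness or control frequency differences, and consider using only SNPs. If inflation persists, check ancestry with PCA. Regenerate the knockoffs once the QQ plot looks sensible.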